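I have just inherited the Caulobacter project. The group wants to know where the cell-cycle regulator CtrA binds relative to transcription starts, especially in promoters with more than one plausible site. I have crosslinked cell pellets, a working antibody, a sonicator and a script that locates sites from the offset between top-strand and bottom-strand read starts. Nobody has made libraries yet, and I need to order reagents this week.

What does the script need? It needs fragments that span the crosslink, so that top-strand starts lie left and bottom-strand starts lie right. Sonication gives me that.

I am tempted by Tn5 on the beads, but its cuts would become my read starts. Cut pieces probably stay attached through washing even without a crosslink, which would explain why both strands can appear on both sides. Longer molecules also tend to be favored. I would save bench time and lose positional information.

So I will order ligation reagents. I will shear short, immunoprecipitate, elute, reverse crosslinks and purify, then end-repair, A-tail, ligate with T4 DNA ligase and index. My cleanup must spare short inserts, and I want paired-end reads.

The evidence comes from a few yeast factors, so I will inspect strand separation at isolated CtrA motifs across 200 bp and 2 kb. Then I will average the two strand modes at each site. Motif offsets and replicates will tell me which neighbors remain unresolved. If the group needs near-base positions, I will propose ChIP-exo.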